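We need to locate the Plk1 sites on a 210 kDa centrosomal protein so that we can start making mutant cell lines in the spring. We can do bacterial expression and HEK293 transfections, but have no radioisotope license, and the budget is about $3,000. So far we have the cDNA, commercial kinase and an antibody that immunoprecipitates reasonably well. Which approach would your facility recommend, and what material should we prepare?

I'd recommend LC-MS/MS on protein immunoprecipitated from HEK293 cells, comparing mitotic cells with and without Plk1 inhibitor, plus an in vitro reaction to show which sites are direct.

1. Express a FLAG or GFP-tagged version, which usually gives a cleaner, larger yield. Pilot three to five 15 cm dishes per condition, aiming for a clear Coomassie band of about 1 µg.
2. Arrest cells with 100 ng/ml nocodazole for 16 hours, adding 100 nM BI 2536 or DMSO for the last hour or two. Lyse with protease and phosphatase inhibitors, and prepare duplicates.
3. For the in vitro pair, use bead-bound protein from inhibitor-treated cells, which retains the Cdk1 priming that helps Plk1 dock. Wash well and incubate with or without 200 ng Plk1 in kinase buffer with 10 mM MgCl2 and 200 µM ATP for 45 minutes at 30 °C.
4. Submit the gel bands with the construct sequence, so that we can check whether trypsin needs supplementing with a second protease.

Six samples typically cost $1,200 to $2,400 at academic rates, but confirm the quote first. Allow two to three months.

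Prioritize confidently localized sites that fall with inhibitor and rise with kinase, and test alanine mutants transiently before making lines. If full-length expression or coverage is poor, map bacterial GST fragments phosphorylated in vitro instead.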